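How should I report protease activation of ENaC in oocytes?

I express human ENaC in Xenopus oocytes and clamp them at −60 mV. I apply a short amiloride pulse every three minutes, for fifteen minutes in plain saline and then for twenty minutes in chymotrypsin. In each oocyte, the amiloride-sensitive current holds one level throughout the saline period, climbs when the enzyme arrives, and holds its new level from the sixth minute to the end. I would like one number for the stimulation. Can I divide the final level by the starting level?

Best answer: Yes, that ratio suits your recordings.

It becomes misleading when either level is moving. In whole-cell recordings from microdissected mouse tubules, for example, the response to trypsin usually peaks within about 3–5 minutes and then falls, so a late reading misses part of the activation. Currents in the late connecting tubule and early collecting duct also grow without any enzyme, and a simple ratio credits that growth to the protease. Such recordings need a fixed early reading, corrected with mock-treated cells read at the same time.

Your current steps from one steady level to another. The baseline stays flat for much longer than the response takes to develop, so spontaneous growth cannot plausibly explain the step. The upper level lasts to the end, so you lose nothing by reading it late. Go ahead with the ordinary analysis:

1. At each pulse, take the difference between the current just before amiloride and the fully blocked current. This is the amiloride-sensitive current, ΔI.
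2. For each oocyte, average the saline values to obtain ΔI(before).
3. Average the values on the upper level to obtain ΔI(after). Leave out the rising phase, and use the same window for every oocyte, such as minutes 9 to 18.
4. Calculate the fold stimulation, ΔI(after)/ΔI(before), separately for each oocyte.
5. Plot the individual ratios with their mean and confidence interval, and state how many oocytes and batches you used.
6. Give the absolute currents as well, because a small starting current makes a ratio noisy.
7. Show one complete trace so that readers can see both levels.

Describe the result as the fold increase in amiloride-sensitive current. It does not tell you what fraction of the channels was incompletely cleaved, because current also depends on how much each channel's activity changes upon cleavage.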